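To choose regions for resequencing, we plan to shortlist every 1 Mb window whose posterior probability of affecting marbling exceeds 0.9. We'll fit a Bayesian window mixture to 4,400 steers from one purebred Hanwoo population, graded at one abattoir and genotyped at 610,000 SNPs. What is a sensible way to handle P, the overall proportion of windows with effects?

False hits from breed mixture would be many readers' first thought, but you have a single purebred population. Less obvious is that every local decision depends on one overall rate, which is hard to learn when unknowns dwarf observations. If spare parameters soak up noise, the estimated rate can rise, making every candidate more believable and raising the rate again.

Your rate is P, which sets each window's prior odds. Were it to climb to 0.95, a window with no evidence either way would pass your threshold, and you'd pay to sequence empty regions.

Estimating P from all SNPs with a common variance can indeed send it almost to one, probably through noise fitting. With window-specific variances it sticks near the initial guess. Instead, run a common-variance pilot on about 50,000 evenly spaced SNPs, expecting ten per included window. Chains started at 0.04 and 0.4 should agree well below one, though performance on real traits is untested. Fix P at the posterior mean for the full panel, keeping the windows, expecting two SNPs per included window and updating the variance prior. Rerun at the pilot's credible limits, and sequence first the windows that pass in all three runs.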